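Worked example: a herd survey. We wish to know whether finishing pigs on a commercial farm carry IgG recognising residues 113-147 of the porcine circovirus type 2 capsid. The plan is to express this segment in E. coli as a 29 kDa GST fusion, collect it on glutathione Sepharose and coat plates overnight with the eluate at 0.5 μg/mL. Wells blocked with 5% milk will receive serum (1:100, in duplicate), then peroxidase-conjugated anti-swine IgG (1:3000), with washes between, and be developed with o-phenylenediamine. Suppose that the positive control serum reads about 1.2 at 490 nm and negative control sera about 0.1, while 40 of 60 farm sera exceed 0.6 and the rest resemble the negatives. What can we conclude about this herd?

The assay detects swine IgG bound to anything in the well. GST makes up about 26 of the 29 kDa, so antibodies to the tag, or to co-purified E. coli proteins, could imitate a capsid response. However, this GST comes from Schistosoma japonicum, which commercial pigs rarely meet, and bacterial contaminants should be scarce in an affinity-purified coat at 0.5 μg/mL. Such binding usually gives modest background or occasional reactors. To overturn the result, it would have to lift much of the herd to over six times the negative reading while sparing the other 20 pigs, which is unlikely.

Milk is also a potential antigen, since piglets often eat whey. Strong dietary antibody responses persisting in just two-thirds of finishers are likewise improbable, and the low negatives exclude substantial binding of the conjugate to the blocker. Circovirus infection and vaccination, by contrast, are both very common.

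The reasonable conclusion is that the herd carries IgG recognising residues 113-147, detectable in about 67% of the sampled pigs. GST-only wells would confirm individual positives. The result does not distinguish vaccination from infection or demonstrate disease, and the negative pigs may have antibodies to other capsid regions.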